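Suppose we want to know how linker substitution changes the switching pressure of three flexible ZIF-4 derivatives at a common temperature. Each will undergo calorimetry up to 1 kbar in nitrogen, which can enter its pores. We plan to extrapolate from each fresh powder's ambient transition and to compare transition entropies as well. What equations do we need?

A locally straight boundary gives p(switch) = p₁ + (T − T₁)/s, where the point (p₁, T₁) and slope s must belong to one material.

Now let exposure add a lasting offset δ. A line from the fresh point to a pressurized point has slope s + δ/Δp. Parent ZIF-4(Zn) shifts by about 50 K, adding a spurious 50 K/kbar or so over one kilobar. The derivatives might shift by different amounts, imitating a linker effect.

Hence compare wide ambient scans and room-temperature diffraction before and after each protocol. Where they differ, take s and (p₁, T₁) solely from pressurized points; even the recovered parent's ambient point lies below their trend. Confirm with isothermal pressure sweeps.

Next, only transforming material contributes heat, so ΔS(total) = fΔS(active). Diffraction supplies f = 1 − d − n, with d the dense-phase mass fraction and n that of framework not transforming on cooling. Using fresh powder's n makes ΔS(total)/f a lower bound, given no overlap between d and n.

We therefore rank any altered derivatives by their pressurized fits and report them as exposed materials.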